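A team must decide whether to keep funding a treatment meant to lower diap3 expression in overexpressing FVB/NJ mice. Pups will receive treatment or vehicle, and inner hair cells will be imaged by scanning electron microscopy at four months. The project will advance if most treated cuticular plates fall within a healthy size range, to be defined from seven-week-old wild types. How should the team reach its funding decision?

1. What would most people try first?
They would count plates restored to youthful size, which could sink an effective treatment.

2. Why might successful rescue be missed?
Even wild types, in one FVB/NJ colony, have expanded, knob-bearing plates at four months. The reason is undetermined, but area on two-dimensional images confuses this appearance with diap3 swelling.

3. What should govern funding?
Compare both groups with four-month wild types, grading bundles independently of plates. If many wild-type plates miss the healthy range, drop the size rule and decide on other evidence, such as less bundle fusion than with vehicle.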